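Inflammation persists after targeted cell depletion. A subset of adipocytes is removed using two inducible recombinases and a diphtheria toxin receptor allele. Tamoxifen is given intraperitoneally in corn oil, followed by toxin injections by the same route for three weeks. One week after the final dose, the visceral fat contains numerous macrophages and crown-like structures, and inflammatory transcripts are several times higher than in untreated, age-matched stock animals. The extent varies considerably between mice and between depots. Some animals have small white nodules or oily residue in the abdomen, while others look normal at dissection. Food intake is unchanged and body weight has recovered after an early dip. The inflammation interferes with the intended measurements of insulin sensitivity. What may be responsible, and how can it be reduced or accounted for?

The intraperitoneal corn oil is the leading suspect, because residue and white nodules suggest oil granulomas, which would also explain the variability. Clearance of dead adipocytes probably adds to it.

1. Retained oil causes chronic peritoneal inflammation. Give tamoxifen by gavage, typically 75 to 100 mg/kg daily for five days, and recheck recombination.
2. Dying adipocytes attract crown-like structures, which can persist for weeks. Try three to five toxin doses and wait four to six weeks, confirming that the cells remain depleted.
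3. Tamoxifen itself causes transient fat loss and remodelling. Allow at least four weeks before starting toxin.
4. Repeated injections or endotoxin can irritate the peritoneum. Give low-endotoxin toxin subcutaneously.
5. Less likely, a driver active in all adipocytes leaves them behind a single stop cassette, and slight leak could let weeks of toxin kill cells outside the subset. A shorter course should limit this.

The quickest check is to stain existing tissue for perilipin and F4/80. Large vacuoles with giant cells near the serosal surface suggest oil, whereas scattered crowns around perilipin-negative, adipocyte-sized droplets suggest cell death. Inguinal fat, if it contains target cells, shows ablation without direct oil exposure.

Untreated stock animals cannot separate these causes. Pilot oil alone, tamoxifen in oil, and the full regimen in littermates with and without the receptor. Also give the full regimen to littermates carrying only the broader driver and the receptor. These make the better main control thereafter, since receptor-negative mice cannot reveal leak.

If inflammation persists only in ablated mice, measure insulin sensitivity at early and late times, and compare with a similarly sized ablation of unselected adipocytes before attributing effects to the subset.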